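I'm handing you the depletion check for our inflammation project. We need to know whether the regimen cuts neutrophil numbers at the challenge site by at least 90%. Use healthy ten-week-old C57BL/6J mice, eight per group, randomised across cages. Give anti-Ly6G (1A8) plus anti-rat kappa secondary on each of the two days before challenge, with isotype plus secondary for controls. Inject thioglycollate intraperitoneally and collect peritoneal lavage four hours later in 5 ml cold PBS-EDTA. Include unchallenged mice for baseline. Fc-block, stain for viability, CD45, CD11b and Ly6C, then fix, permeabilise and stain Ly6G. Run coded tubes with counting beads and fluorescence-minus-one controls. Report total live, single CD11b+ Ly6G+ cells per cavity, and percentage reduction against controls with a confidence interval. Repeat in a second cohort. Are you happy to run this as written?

A neutrophil that survives this regimen has spent two days bathed in 1A8, so it reaches the peritoneum with its surface Ly6G occupied or partly internalised. With a surface stain, it could look negative and be counted as depleted. Here, though, Ly6G is stained after permeabilisation, which gives access to intracellular antigen that the injected antibody has not covered. Free antibody is washed away before the cell is opened, so I expect survivors to remain detectable.

Next I wonder about replacements leaving the marrow. These younger cells can carry less Ly6G, and thioglycollate will call them out quickly. However, the fluorescence-minus-one control sets the boundary for dim cells, and the panel already records CD11b, Ly6C and scatter. A substantial missed population would be visible as CD11b-positive, Ly6C-intermediate granular cells outside the gate. Rebound, or the weak clearance that 1A8 alone can give in this strain, might leave depletion short of 90%. The secondary is there to improve clearance, and any remaining shortfall is a real result.

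At four hours, recruited neutrophils should be plentiful and mostly alive. Macrophages that have swallowed some could acquire intracellular Ly6G signal, but that should be limited this early and would tend to understate depletion. During collection, cold EDTA discourages the cells from sticking and clumping, and the viability dye goes on before fixation, so it reflects their condition in the lavage.

Finally, I ask whether the number answers the question. Beads give absolute counts, so an influx of monocytes cannot masquerade as neutrophil loss. The cells come from the challenge site itself, controls also receive secondary antibody, and unchallenged mice show that recruitment worked.

I am happy to run this as written. The main risk, mistaking antibody-coated survivors for absent cells, is addressed by the staining order. I am fairly confident it will show whether the regimen reaches 90% at four hours, with the confidence interval showing how firmly that can be claimed.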